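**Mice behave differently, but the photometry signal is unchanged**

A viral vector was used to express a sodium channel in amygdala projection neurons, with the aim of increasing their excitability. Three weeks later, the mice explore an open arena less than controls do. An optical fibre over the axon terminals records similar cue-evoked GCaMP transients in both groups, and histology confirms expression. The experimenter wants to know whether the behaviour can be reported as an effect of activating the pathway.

**Possible cause:** Photometry reports terminal calcium, which can look normal after prolonged channel expression even when firing has almost stopped. Slow depolarisations may admit calcium, and local compensation may amplify that entry. This mismatch is known for NaChBac in fly Kenyon cells, but the same channel excites some other neurons, so test your own.

**Check:**

1. Obtain somatic whole-cell recordings three weeks after injection, preferably in vivo. Aim for about ten cells each from channel and control-vector animals.
2. Hold near −60 mV and deliver one-second current steps, widening the range until controls fire dependably.
3. Plot firing rate against current. Accept only fast, narrow spikes, and tally long plateaus separately.
4. Compare input resistance. Similar values argue against leaky recordings as the reason for any lost spikes.

**Without a patch rig:** Image cue responses at the cell bodies, for example through an implanted lens, and average all somata without a response threshold.

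**Decision:** Report increased excitability if equal currents evoke more spikes. If they evoke fewer, the neurons are suppressed. Select another activator and put it through the same check.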